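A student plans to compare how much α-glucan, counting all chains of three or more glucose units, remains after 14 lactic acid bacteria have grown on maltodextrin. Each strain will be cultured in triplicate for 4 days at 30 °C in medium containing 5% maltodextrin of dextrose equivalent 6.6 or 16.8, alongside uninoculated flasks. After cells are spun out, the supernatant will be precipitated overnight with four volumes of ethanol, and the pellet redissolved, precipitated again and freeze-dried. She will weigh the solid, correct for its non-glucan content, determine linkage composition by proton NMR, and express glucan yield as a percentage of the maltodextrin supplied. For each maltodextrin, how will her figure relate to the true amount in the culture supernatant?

The figure will match the true amount only if ethanol recovers every chain of three or more glucose units. Four volumes gives about 80% ethanol, which precipitates long chains well but leaves much of the material below roughly ten units dissolved. Reprecipitating adds to that loss.

Number-average chain length is roughly 100 divided by dextrose equivalent, or about 15 units for DE 6.6 and 6 for DE 16.8. Both contain short chains, but these make up much more of the DE 16.8 material. Correcting for non-glucan content cannot restore what was discarded. The uninoculated flasks will reveal the starting loss, but cannot supply a fixed correction, because strains that shorten or lengthen chains change the fraction recovered. To count all chains, she should hydrolyse unprecipitated supernatant, measure its glucose, and subtract that originally present as glucose and disaccharides, allowing for the medium.

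Her figure will underestimate the true amount for both maltodextrins, appreciably for DE 6.6 and much more severely for DE 16.8, even without any bacterial activity.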